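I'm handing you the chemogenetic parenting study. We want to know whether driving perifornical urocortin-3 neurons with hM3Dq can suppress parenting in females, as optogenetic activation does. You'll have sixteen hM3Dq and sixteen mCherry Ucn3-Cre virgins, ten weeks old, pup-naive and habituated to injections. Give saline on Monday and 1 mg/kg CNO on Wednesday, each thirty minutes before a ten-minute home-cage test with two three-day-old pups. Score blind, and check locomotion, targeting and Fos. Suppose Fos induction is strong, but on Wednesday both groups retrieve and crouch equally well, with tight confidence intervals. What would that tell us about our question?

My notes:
Before booking animals, I need to know what a flat Wednesday would rule out. The neurons might never have been driven, but strong Fos in correctly targeted cells largely answers that. Fos cannot show that the firing resembles an optogenetic train, so any conclusion belongs to hM3Dq, which is what we are asking about anyway. Thirty minutes is a reasonable wait for CNO to act.

Could the drug itself obscure something? Both groups receive it, so conversion to clozapine is shared, and sedation would show in locomotion and poor retrieval. Nor can I blame noise, with sixteen per group, blind scoring and tight intervals. I would accept that these animals were unaffected that day.

But what animals are they by then? They start the week pup-naive, and on Monday each gets ten minutes to investigate, retrieve and crouch. CNO therefore always arrives at the second encounter. Virgin females learn from pups, and even brief contact can make later care faster and more dependable. A pathway that can tip a hesitant first meeting towards neglect may have much less hold once caring has been practised. The mCherry females share that history, which keeps the comparison fair but cannot reveal whether experience removed the susceptibility. Monday's scores cannot help either, because nothing was activated then. Ten minutes may be too little to matter, yet this schedule gives me no way of finding out.

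I would read the result as good evidence that this activation does not suppress parenting in females that have already met pups. It would leave naive females untested and would not establish a disagreement with optogenetics. I am confident about that limit, though masking by experience is only a plausible risk. I will give both groups CNO on Monday, at their first pup encounter, and make hM3Dq versus mCherry on that day the primary comparison. Saline can move to Wednesday, so the change costs no extra mice or sessions.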